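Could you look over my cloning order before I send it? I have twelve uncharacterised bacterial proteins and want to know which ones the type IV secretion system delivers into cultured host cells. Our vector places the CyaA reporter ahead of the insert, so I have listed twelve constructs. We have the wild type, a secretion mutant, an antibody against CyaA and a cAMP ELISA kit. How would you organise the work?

A cAMP reading reports delivery of one particular fusion, and the same protein can pass or fail depending on which end carries the reporter. Although type IV signals are typically C-terminal, some substrates travel efficiently only with CyaA at their C-terminus. Your present order could miss them.

Order twenty-four constructs, making CyaA–candidate and candidate–CyaA for each protein. Keep the promoter and backbone constant, with a stop codon only at the end of each fusion. Do this for relatives too, since proteins sharing a domain can prefer opposite orientations.

Confirm expression, then test every fusion in the wild type and the mutant. Set background from uninfected cells and bacteria expressing CyaA alone, and include a known substrate in its validated orientation.

Score the orientations separately. Either one reproducibly above background, with a clear drop in the mutant, supports delivery. A negative from just one is inconclusive, however strong its band. The evidence for this problem covers very few proteins, so your own pairs will show how much it matters in your organism.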